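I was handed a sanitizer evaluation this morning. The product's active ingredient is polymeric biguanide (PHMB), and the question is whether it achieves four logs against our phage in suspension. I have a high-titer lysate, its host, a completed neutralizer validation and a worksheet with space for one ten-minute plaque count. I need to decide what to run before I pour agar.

What would a missing plaque mean? The phage might be destroyed, but PHMB can also stick infectious particles together, and ten in one cluster would score as one. The validation cannot help me there, since it only exposes phage to product that is already quenched.

So I need enough counts to see whether they contradict each other. I'll sample at 0, 2, 10, 20 and 30 minutes in three independent runs, each with a water control. I'll plate tenfold steps beyond where I expect blanks, because dilution may break clusters apart.

Then I'll ask whether each step gives about a tenth as many plaques, and whether any later titer climbs by more than the control varies. Repeated misbehavior on either count means I write "not quantifiable, aggregation suspected" and give the highest well-supported titer from ten minutes onward as minimum survival. I mustn't average it away.

If everything is orderly, I'll report log₁₀(control ÷ treated) as a reduction in plaque-forming units. Stable clusters could still hide there, so I'd want electron micrographs showing broken particles before writing "killed."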